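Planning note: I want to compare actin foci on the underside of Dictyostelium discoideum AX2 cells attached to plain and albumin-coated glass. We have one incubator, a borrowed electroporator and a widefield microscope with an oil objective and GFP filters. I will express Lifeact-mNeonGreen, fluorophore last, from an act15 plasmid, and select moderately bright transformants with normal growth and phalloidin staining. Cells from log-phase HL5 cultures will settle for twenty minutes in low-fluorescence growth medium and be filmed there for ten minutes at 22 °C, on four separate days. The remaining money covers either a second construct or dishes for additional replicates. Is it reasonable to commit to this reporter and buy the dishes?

Lifeact comes from a yeast protein, so I need it to recognise Dictyostelium actin without disturbing it. Actin is highly conserved, and Lifeact with a C-terminal fluorophore is routinely used in these amoebae, where it labels ventral foci. High expression can alter actin dynamics, but I am selecting moderately bright cells with normal growth and phalloidin staining, and the same cells will go on both surfaces.

Expression could be limited by codon usage in such an AT-rich organism, though that would be evident during selection, before any filming. The act15 promoter is active in axenically growing cells, which is what I am using. mNeonGreen matures adequately at 22 °C and is bright through GFP filters, despite its slightly longer wavelengths.

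Could the cells change state while I watch? Thirty minutes in growth medium should not start starvation-driven development, and the low-fluorescence formulation reduces the background associated with HL5. Medium components may adsorb to the plain glass, but plain versus albumin-coated glass in growth medium is still the comparison I am setting out to make.

Ventral foci are often filmed by TIRF or confocal microscopy, which reject light from the rest of the cell. Widefield will give me less contrast, but the foci are bright, lie against the coverslip and can be resolved with an oil objective in attached cells. They turn over in tens of seconds, so ten minutes samples plenty of them at the modest illumination these light-sensitive cells normally need.

I see no remaining risk that a second construct would materially reduce, whereas more dishes across my four days will help with variation between coatings and cultures. I will commit to this reporter and buy the dishes.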